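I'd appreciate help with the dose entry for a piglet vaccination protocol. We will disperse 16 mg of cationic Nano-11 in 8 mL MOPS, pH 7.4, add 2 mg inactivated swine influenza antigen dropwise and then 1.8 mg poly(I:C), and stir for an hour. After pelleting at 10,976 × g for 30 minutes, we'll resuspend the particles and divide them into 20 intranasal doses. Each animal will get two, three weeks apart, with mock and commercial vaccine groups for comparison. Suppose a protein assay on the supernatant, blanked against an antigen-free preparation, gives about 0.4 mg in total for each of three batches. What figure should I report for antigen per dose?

Your assay responds to protein left in the liquid after the spin, so the dose comes from subtraction, and what matters is whether the missing protein really ends up in the syringe.

Poly(I:C) is strongly anionic and could displace antigen from the cationic particles. However, you sample after adding it and stirring for an hour, so any displaced antigen is already counted in the 0.4 mg. Competition may explain some of that loss, but it needs no second correction.

Free poly(I:C), buffer or unpelleted particles could also affect the signal. The antigen-free preparation removes most of this background. It is an imperfect match if antigen changes how much poly(I:C) stays free, which would matter for absorbance at 280 nm but much less for a colorimetric assay such as BCA. Your reading is about 50 µg/mL, whereas if no antigen were retained you would see about 250 µg/mL. Even a 25% error in the supernatant value would move the dose by only 5 µg.

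Could the supernatant be depleted without any binding? Viral aggregates and some whole virions can sediment in this spin, so the result doesn't prove that all the retained antigen is adsorbed. But you resuspend and administer the whole pellet, so that antigen still reaches the pigs. An antigen-only spin would be needed only to support a specific claim about binding efficiency.

Report approximately 80 µg of antigen protein per dose: 2.0 mg added minus 0.4 mg discarded leaves 1.6 mg, divided among 20 doses. That is 80% retention and about 160 µg per piglet over both vaccinations. A suitable entry is "approximately 80 µg inactivated viral antigen per dose (total protein, estimated by difference from the supernatant in three batches)."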